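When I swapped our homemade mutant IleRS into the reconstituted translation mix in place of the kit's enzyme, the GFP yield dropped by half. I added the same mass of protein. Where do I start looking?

My first bet is that you added less IleRS activity. Equal mass rarely means equal activity, because a homemade preparation may be partly inactive and the mutation may slow the rest. Even changing the conserved editing-domain aspartate to alanine, far from the synthetic site, can slow charging severalfold, depending on the orthologue.

Start with one experiment containing the kit enzyme alone, no IleRS, your mutant at one, three and ten times the present amount, kit enzyme plus mutant, and kit enzyme plus your storage buffer. Keep added buffer constant across the titration, and follow fluorescence over time. Then work through these causes.

1. If more mutant restores the yield, activity was limiting. Dose by charging activity from now on, since active-site titration alone will miss a slower enzyme, and check purity and concentration on a gel. If the mutation is in the synthetic site, try extra isoleucine too, since its Km may have risen.

2. If storage buffer alone lowers the yield, you are carrying over something such as salt, glycerol, imidazole or EDTA. These mixes are particularly sensitive to free magnesium. Exchange into a HEPES and potassium glutamate buffer, and concentrate the enzyme so you add less volume.

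3. If the mutant inhibits alongside the kit enzyme but its buffer does not, suspect RNase contamination. Incubate the preparation with RNA for an hour at 37 °C and run a denaturing gel. Degradation calls for an additional ion-exchange or gel-filtration step, and an RNase inhibitor may not help against bacterial nucleases.

4. If it is an editing mutant and inhibits without degrading RNA, it may be putting valine at isoleucine codons. This is less likely with plentiful isoleucine, but a normal amount of full-length GFP on a gel with less fluorescence would fit. Raising isoleucine relative to valine should help.

Look closely at the reaction without IleRS. If that also gives half the yield, trace synthetase in the other components is supporting translation and your mutant may be contributing nothing.

Should the result remain unclear, purify wild-type IleRS with the same tag and method, which separates the mutation from the preparation.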